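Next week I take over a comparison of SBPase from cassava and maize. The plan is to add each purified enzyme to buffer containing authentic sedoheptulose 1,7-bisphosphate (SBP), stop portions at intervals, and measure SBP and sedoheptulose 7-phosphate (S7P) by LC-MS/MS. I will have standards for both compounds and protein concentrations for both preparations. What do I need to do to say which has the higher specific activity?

These two species and this metabolite make me stop for a moment. In cassava and maize leaves, much of the SBP signal can stay unlabelled in ¹³CO₂ even as the rest of the cycle labels heavily. The reason is unknown, but a leaf total can overstate what photosynthesis is using. With leaf profiles I would run the analysis with and without SBP, and check labelling before trusting a claim built on it.

My tubes, though, will contain purified enzyme and authentic substrate. All the SBP comes from my pipette, and the plants contribute no metabolites. Ordinary calibration is enough, so I can plan a normal assay.

1. I will prepare SBP and S7P standards in stopped assay buffer, covering the concentrations I expect, so that standards and samples respond alike.
2. I will give both enzymes the same pH, temperature, magnesium, reductant and starting substrate concentration, since these affect the rate.
3. I will include a zero-time sample and a mixture without enzyme, to catch any S7P present at the start or formed without catalysis.
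4. I will run replicate reactions and stop portions at several early times, while only a little substrate has been used.
5. I will convert peak areas to amounts and check that SBP lost roughly matches S7P gained.
6. I will fit the straight part of the S7P time course, subtract the slope of the enzyme-free control, and divide by the mass of enzyme in the reaction.

That gives me product formed per minute per milligram of protein for each preparation under the same conditions. Labelled gas and a leaf chamber would add nothing to the answer. I will use the calibrated amounts as they stand and compare the two specific activities directly.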